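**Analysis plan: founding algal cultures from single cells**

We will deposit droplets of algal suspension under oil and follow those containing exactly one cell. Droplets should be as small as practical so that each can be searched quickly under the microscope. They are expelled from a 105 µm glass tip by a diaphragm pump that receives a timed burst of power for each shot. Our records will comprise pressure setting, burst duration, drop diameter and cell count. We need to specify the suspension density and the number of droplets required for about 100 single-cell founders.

Cell density depends on droplet volume, so we will first establish the smallest repeatable shot, searching at maximum pressure with pulses of 10 ms or less.

Reducing pressure would be expected to roughly double that minimum. The pump must start and pressurize its tubing before it can exceed the capillary threshold, 2γ/R, for interfacial tension γ and meniscus radius R. A weak drive probably passes this point late and irregularly, becoming reliable only with pulses that release more liquid. We will not assign volumes from Poiseuille's law, because the tip probably never reaches the steady gauge pressure.

1. We will start with the bare needle, full pressure and 10 ms, dispensing culture medium into oil.
2. At each setting we will fire ten shots, record all failures, and photograph the drops beside a scale. Each diameter will be converted by V = πd³/6 before averaging.
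3. With pressure unchanged, we will reduce duration in 1–2 ms decrements until shots fail or variability rises sharply. The shortest stable duration will be adopted.
4. We will also extend the pulse to find where stability ends, and fit V = a + bt against duration t inside that window only.
5. Jetting will prompt a lower pressure. Any change of pressure, needle or fluid will prompt recalibration.
6. Fresh drops of the actual suspension will validate the setting. We anticipate a standard deviation of around 15% of the mean.
7. We will set the density to one cell per mean droplet volume. For a provisional 25 nL, that is 40,000 cells/mL. Poisson loading then puts exactly one cell in about 37% of drops, so roughly 270 drops should supply 100 founders.

The provisional volume has little support across instruments, and the start-up explanation is unconfirmed. We will therefore repeat the sweep at one lower pressure and base the final density on our own measurements.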